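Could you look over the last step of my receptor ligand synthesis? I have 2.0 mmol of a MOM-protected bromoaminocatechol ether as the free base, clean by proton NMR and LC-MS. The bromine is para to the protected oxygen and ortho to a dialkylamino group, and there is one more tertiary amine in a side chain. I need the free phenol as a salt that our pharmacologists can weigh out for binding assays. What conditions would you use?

Use HBr, made from acetyl bromide in methanol, and deliver the hydrobromide. The choice of acid matters more here than time or temperature.

The customary methanolic HCl puts your bromine at risk. With an amino group ortho and a hydroxyl para, the carbon bearing it is probably protonated easily enough to make bromination reversible:

ArBr + HX ⇌ ArH + BrX

Chloride turns this into a chlorinating mixture, so you can get both the debrominated arene and an aryl chloride that is hard to remove. With bromide, the halogen released is Br₂, which can restore your compound.

Try a small portion first, because this advice rests on one susceptible substrate and the mechanism is unproven. Then, for the full 2.0 mmol, proceed as follows.

1. Dissolve the free base in 20 mL of dry methanol and cool to −60 °C. Exclude chloride sources and electron-rich scavengers, since a scavenger could trap bromine permanently.
2. Add 0.60 mL of acetyl bromide, about 4 equivalents, dropwise in a fume hood. HBr formation is exothermic.
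3. Stir cold for 30 minutes and then at room temperature for about 12 hours. Confirm that the starting material is gone.
4. Evaporate under vacuum, with no aqueous workup, to obtain the salt.
5. Examine the crude material by LC-MS. Counting from the product's ⁷⁹Br ion, look 78 units lower for the debrominated arene, which has no halogen pattern, and 44 lower for the chloride, which has a 3:1 pair instead of 1:1. Proton NMR can hide the chloride because its aromatic splitting matches the product's.
6. Obtain elemental or halide analysis before calculating a yield. The aniline nitrogen may be protonated along with the side chain, so your pharmacologists need a formula weight based on the measured salt composition.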